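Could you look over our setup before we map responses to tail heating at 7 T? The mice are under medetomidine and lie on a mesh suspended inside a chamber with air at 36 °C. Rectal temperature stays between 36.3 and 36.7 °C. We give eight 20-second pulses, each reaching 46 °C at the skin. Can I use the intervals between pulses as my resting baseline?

Your mice are suspended in air at nearly core temperature, which settles the question of warming. Trouble arises when a heated floor must offset losses to cooler air through a small patch of belly, which can then become painfully hot despite a normal rectal reading. Your animals lose little heat and touch no heater, so that cause is absent. Keep the setup and use the intervals as baseline. Fit the usual block model, convolved with a hemodynamic response, include motion regressors, and contrast heating with rest.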